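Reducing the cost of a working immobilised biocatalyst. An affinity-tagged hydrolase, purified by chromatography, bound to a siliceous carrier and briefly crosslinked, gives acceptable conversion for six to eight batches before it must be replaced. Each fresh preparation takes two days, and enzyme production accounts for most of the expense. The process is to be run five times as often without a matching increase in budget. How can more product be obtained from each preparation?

The best return usually comes from making each preparation last longer, so first find out why it fails. Assay the spent liquid for activity, weigh the recovered carrier, and check whether a thorough wash restores the rate.

1. If the enzyme is inactivating, run 5 to 10 °C cooler and control the pH, since many hydrolyses release acid. Lifetime often gains more than rate loses.
2. If it is leaching, strengthen the crosslinking or attach it covalently to an amino or epoxy carrier. Bare silica has no amines, so the proteins must link to each other, and a short, cold step can need about 10% glutaraldehyde. Tolerance varies, so compare 0.5, 3 and 10% for 1.5 hours at 4 °C. Challenge each with the tag's eluent (1 M betaine for some silica-binding peptides) beside an uncrosslinked control, and keep the lowest that stops elution while preserving activity.
3. If particles are being lost or ground down, replace magnetic stirring with overhead mixing or a packed bed.
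4. If washing restores activity, the carrier is fouling, so clarify the feed and wash between batches.

Judge each change by total product per milligram of enzyme. Also keep ageing catalyst in service by lengthening later batches or topping up with 10 to 20% fresh material.

Then cut the preparation cost. If the tag binds the carrier, load directly from clarified lysate and skip chromatography, checking for side reactions. Grow one large culture and freeze pellets in portions. Try half the enzyme loading too, because crowded particles are often limited by diffusion.

Doubling the lifetime while cutting preparation cost by 60% would cover the fivefold increase.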